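A marker earns its reputation among the few cell types first examined. Elsewhere it may collect strangers, whose properties are credited to the intended cells.

Immunologists count macrophages by the surface protein F4/80. In the brown fat of chilled mice, dendritic cells carry it too, and probably supply most of the division that gets reported as macrophage proliferation.

Stem cell biologists sort heart-lining cells using CD31 and CD144. Requiring both seems rigorous, but blood-vessel cells also carry both, so vessel genes inflate the supposed heart-lining profile. In each case, genuine staining conceals a mixture.

**Exercise**

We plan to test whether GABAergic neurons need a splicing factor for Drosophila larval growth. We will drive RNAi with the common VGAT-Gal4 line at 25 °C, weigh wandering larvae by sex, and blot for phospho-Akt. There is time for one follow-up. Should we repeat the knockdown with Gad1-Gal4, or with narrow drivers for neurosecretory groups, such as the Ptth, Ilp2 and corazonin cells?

**Solution**

Only a driver's name identifies the affected cells, so anything else it reaches will contribute under that name. Here the driver is the sorting gate and mass is the pooled measurement. GABAergic neurons could receive undeserved credit, and, as with the heart cells, a second marker need not help.

Choose the narrow drivers. In larvae, VGAT-Gal4 and Gad1-Gal4 label different, only partly GABA-positive populations, and only VGAT-Gal4 includes the growth-regulating insulin-producing cells (IPCs). Matching weights can therefore come from different neurons. Test Ilp2-Gal4 even if phospho-Akt is normal, since IPCs appear to affect size by other routes too. Then add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown, verifying IPC protection by staining. Against matched controls, full rescue implicates IPCs, partial rescue suggests several sites, and no rescue points elsewhere.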